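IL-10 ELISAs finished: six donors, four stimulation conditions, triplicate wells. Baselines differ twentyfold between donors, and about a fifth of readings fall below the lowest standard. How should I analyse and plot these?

Analyse on a log scale with donor as the unit, so n is six. Fit each plate's standards with a four-parameter logistic curve and average the triplicates.

- Treat low readings as censored, since zeros or dropped values bias the result. If they were diluted, rerun them less diluted.
- Fit a censored mixed model to log concentration, with condition fixed and donor random (brms in R does this). Report planned comparisons as fold changes with intervals.
- For a simpler analysis, substitute half the lowest standard and use paired t tests on logs with Holm correction. Check that conclusions survive substituting the limit itself.

Plot each donor as connected points on a log axis, marking the limit and using open symbols below it. Avoid normalising to censored baselines.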